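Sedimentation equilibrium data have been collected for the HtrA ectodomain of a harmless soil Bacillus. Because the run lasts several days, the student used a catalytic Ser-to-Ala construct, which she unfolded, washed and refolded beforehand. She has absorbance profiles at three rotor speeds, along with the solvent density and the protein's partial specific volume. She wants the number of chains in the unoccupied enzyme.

At equilibrium, sedimentation balances diffusion. For one ideal species, this gives

M = [2RT / ((1 − v̄ρ)ω²)] × d(ln c)/d(r²),

where c is concentration, r is radius, ω is angular speed, v̄ is partial specific volume, ρ is solvent density, R is the gas constant and T is absolute temperature. The subunit count n is M divided by the chain mass.

That count depends on the molecule in the cell, so under fixed conditions we can write

n(mutant) = n(wild type) + L + S.

Here L is the shift caused by retained ligands, and S is the shift caused by the substitution itself. Perfect washing and refolding set L to zero but leave two unknowns in one equation. Extra rotor speeds only refine the left side. Nor can S be assumed to vanish, since inactivation can change HtrA assembly severalfold, although the cause and generality remain uncertain.

She must therefore measure n(wild type) directly. She should restore the serine, purify natively, confirm β-casein cleavage and spin both proteins at matched concentrations without substrate. A gel afterward will show whether the wild type stayed intact. If it did, its count is the answer, and one is as admissible as three.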